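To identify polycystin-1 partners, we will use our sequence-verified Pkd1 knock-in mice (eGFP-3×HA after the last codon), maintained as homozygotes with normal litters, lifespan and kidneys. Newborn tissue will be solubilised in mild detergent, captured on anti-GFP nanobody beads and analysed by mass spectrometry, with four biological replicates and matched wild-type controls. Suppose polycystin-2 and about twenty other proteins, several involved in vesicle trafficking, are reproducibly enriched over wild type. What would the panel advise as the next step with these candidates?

The tag deserves the first look, because it adds roughly 30 kDa beside the tail that binds polycystin-2 and carries trafficking signals. However, your mice are a demanding test of it. Loss of Pkd1 is lethal before or around birth, and substantial partial loss causes cysts. Homozygotes with normal litters, lifespan and kidneys, together with recovery of polycystin-2, make serious impairment unlikely. A subtle change in one interaction remains possible, but would not undermine the screen.

The beads and nanobody also bind proteins, which your wild-type samples account for. Those samples lack eGFP and HA, so an occasional hit could bind the tag itself. With bait expressed at low endogenous levels, I would not expect this to explain much of the list.

Mild detergent can preserve small membrane patches and allows proteins from different compartments to meet. That could contribute a few trafficking proteins, but these are also natural partners for a protein that travels from the ER through the Golgi to cilia. It means that enrichment shows association, which may be indirect, and that individual hits need the usual confirmation.

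I would treat these as credible candidates and move on to validation with the same mice. Rank them by enrichment, peptide support and rarity as common affinity-purification contaminants, then take the best three to five into reciprocal co-immunoprecipitation, with polycystin-2 as the positive control. Using wild-type tissue and an antibody to native PC1, where sensitivity allows, also settles tag dependence. Check proximity in intact cells or tissue, then deplete the confirmed partners in kidney epithelial cells and measure PC1 maturation, through its EndoH-resistant fraction, and ciliary delivery of both polycystins. You do not need to retag the protein or repeat the screen first.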